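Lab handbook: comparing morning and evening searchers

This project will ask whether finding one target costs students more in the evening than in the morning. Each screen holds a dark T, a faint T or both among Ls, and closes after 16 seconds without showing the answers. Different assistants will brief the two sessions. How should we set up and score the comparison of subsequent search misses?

1. Give every assistant the same script, and publish it. Students told "1 or 2" targets search longer when empty-handed and find more lone Ts than those told "0, 1, or 2", probably owing to the wording.
2. Tabulate lone-target and pair accuracy separately, because the first can rise while the second stays put.
3. Calculate P(dark alone) × P(faint alone) − P(both) from the hit rates. This gives the shortfall from baseline.
4. Check which term differs, since a higher baseline alone enlarges the score. If only the baseline rose, report better lone-target detection.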